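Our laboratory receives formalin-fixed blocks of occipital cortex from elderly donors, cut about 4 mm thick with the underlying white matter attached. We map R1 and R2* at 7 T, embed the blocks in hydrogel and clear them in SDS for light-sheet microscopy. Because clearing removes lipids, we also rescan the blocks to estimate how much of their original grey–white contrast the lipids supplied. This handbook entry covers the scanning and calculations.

Scan every cleared block both in PBS and after shrinking it in 47.5% 2,2′-thiodiethanol (TDE) before attributing any loss to lipids. Clearing can swell tissue to around three times its volume, so a featureless map may conceal substantial nonlipid contrast.

1. Acquire the baseline in PBS. Expect white matter to exceed grey by roughly 1.2 s⁻¹ in R1 and 29 s⁻¹ in R2*. Embedding alone has little effect. Put a vial of the current medium in this and every later session as a reference.
2. Clear the block, wash out the SDS and rescan in PBS. This matches the buffer, but the block stays enlarged and holds extra water. Expect very little contrast.
3. Immerse it in TDE until volume and rates stop changing, then scan before staining. This is the essential addition, because it reconcentrates the remaining material and can bring back part of the contrast.
4. Segment grey and white matter at each stage. Shrinkage varies, so confirm that both are close to their initial volumes in TDE.
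5. Compute C = R(white) − R(grey) and the loss, 1 − C(after)/C(baseline), for each rate. Report both media, since PBS matches the buffer and TDE matches the volume.
6. Try the unvalidated dilution check. Replace each tissue's rate with (R − R(medium)) × V/V(baseline), where V is its volume, and recompute C. Similar corrected contrasts in PBS and TDE support dilution. A mismatch points to solvent effects or a poor model.
7. Inspect the vial and echo decay curves, because TDE changes relaxation and has its own proton signal.
8. Test adjacent tissue for iron loss, which particularly affects R2*, and for residual lipid, which lingers longest in white matter.

Do not label either loss a pure lipid fraction. Evidence for recovery is slight and qualitative, and does not distinguish shrinkage from solvent effects, so measure it for each rate in your own blocks.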